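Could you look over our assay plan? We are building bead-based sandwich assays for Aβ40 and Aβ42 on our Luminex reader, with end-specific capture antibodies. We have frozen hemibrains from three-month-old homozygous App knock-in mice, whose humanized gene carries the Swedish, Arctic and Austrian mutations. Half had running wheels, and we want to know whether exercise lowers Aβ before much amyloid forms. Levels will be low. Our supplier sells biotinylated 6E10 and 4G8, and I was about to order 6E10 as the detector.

Order a small amount of each and let your extracts decide. The Arctic substitution lies within the 4G8 epitope and spares that of 6E10, but this does not tell you which assay will detect more. Binding can survive a substitution, and sensitivity also depends on background, epitope access and the peptide forms present. On the MSD platform, 4G8 is reportedly the more sensitive detector for brain like yours. That evidence is thin, and beads need their own comparison.

1. Homogenize the tissue in Tris-buffered saline and spin at 100,000 g for an hour. Save the supernatant, then extract the pellet in 5 M guanidine for three hours.
2. Make one pool of each fraction, drawing on both running and sedentary mice. Synthetic peptide in buffer cannot replace these pools, because it lacks the tissue's background and mixture of peptides.
3. Prepare twofold dilution series, beginning with undiluted soluble extract and guanidine extract at 1:20. Your beads may need further dilution.
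4. Match the guanidine in the standards at every dilution. At 1:20, 250 mM remains.
5. Run identical aliquots with each detector, including blanks and aliquots spiked with a known amount of peptide. Calculate recovery as the spiked reading minus the unspiked reading, divided by the concentration added.
6. Keep the detector that leaves the pools quantifiable at the greatest dilution, provided recovery is acceptable and dilution-corrected values agree. Decide separately for Aβ40 and Aβ42.

Even the winner may under-read Arctic peptide against ordinary standards. Express the exercise effect as a fold change, since a constant detection factor should cancel between groups of homozygotes. Give Aβ42/Aβ40 alongside the concentrations, remembering that the factor cancels there only if both peptides share it. If you later compare absolute amounts between genotypes, calibrate each with its matching synthetic peptides.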